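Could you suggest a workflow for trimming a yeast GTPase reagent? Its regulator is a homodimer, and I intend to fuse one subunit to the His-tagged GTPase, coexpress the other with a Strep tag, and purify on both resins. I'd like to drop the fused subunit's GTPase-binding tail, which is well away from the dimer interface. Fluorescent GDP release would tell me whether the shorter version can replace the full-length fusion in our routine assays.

Most people would confirm two bands on a gel and accept the shorter version if its release rate matched. That approach gives the wrong answer with bacterial MglA–MglB. There, the equivalent deletion lets the purified complex partly separate, producing free full-length dimers and oversized assemblies. GDP release is almost unchanged, yet hydrolysis and GDP association are clearly defective relative to the tethered wild type. Your yeast proteins may or may not share that weakness, so test them directly.

Make the full-length fusion complex, both single deletions and the double deletion, with unfused controls. Above all, keep each in your assay buffer, at working concentration and temperature, for as long as a measurement takes, and then gel-filter it. Identify the peaks by light scattering or by subunit ratio on a gel, since a free dimer can elute where you expect the complex. Then compare hydrolysis and nucleotide association, as well as release, with the full-length fusion.

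Adopt the shorter reagent if it remains intact and performs comparably across those assays. Otherwise, keep the tail.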